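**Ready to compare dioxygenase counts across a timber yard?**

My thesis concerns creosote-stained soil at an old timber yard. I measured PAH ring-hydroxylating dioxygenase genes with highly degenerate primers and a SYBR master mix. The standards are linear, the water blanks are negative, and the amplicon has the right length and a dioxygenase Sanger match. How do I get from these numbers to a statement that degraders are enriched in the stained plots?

**Best answer**

Most people would accept the band and read, then call the counts conservative, but this overlooks unrelated products that add fluorescence. Both checks can pass even when most distinct sequences cannot be identified as dioxygenases. Gels only sort by length, and Sanger hides rare sequences. Your standards and blanks contain no soil DNA to misprime on.

Treat the numbers as possibly inflated until you have done two things.

Measure unpolluted soil from the yard to establish the background that enrichment must clearly exceed.

Then deep-sequence amplicons from high, low and background plots, adding adapters to every primer at the original proportions. Cluster merged, filtered reads at about 97% and search a general nucleotide database. Use 70% identity and coverage against known targets as a first screen, followed by annotations and a tree with verified references and a related outgroup.

Compute apparent copies × target reads / total filtered reads, counting unresolved reads both ways. This is a sensitivity check rather than a validated correction. If few reads are target, or enrichment disappears, redesign the primers from confirmed local sequences.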